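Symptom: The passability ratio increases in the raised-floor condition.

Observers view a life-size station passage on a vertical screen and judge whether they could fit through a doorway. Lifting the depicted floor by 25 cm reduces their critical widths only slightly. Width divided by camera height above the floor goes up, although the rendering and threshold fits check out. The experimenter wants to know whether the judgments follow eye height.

Possible cause: Perceived eye level need not match the vanishing point and may have followed the floor upward, making the experienced drop less than 25 cm.

Remedy: Redisplay each scene with viewing conditions unchanged. Have every observer set a horizontal line to eye level six to ten times. Calculate H = hD/d from the mean on-screen height above that scene's doorway base (h), simulated doorway distance (D) and screen distance (d).

Check: Present width/H next to the geometric ratio and compare floors within observers. Scaling to H is plausible but unconfirmed.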